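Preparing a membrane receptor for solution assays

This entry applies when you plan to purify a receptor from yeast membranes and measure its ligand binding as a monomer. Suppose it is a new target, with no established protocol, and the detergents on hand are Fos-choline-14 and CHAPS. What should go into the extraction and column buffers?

Most people try each detergent alone, then a blend rich in gentle CHAPS. For Pichia-expressed human MT1, Fos-choline-14 gives inactive monomers and CHAPS-rich buffers give oligomers or aggregates. Whatever the mechanism, adding only 0.1% CHAPS yields binding monomers.

1. Extract with 0.25% Fos-choline-14 plus 0.1% CHAPS, and purify in 0.1% of each, as your likeliest candidate.
2. Run small parallel preparations with no CHAPS and high CHAPS (1%, then 0.5%), since your target could respond differently.
3. Include cholesteryl hemisuccinate throughout as a stabilizer.
4. Assay the monomer fractions, and scale up whichever condition supplies the most active monomer.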